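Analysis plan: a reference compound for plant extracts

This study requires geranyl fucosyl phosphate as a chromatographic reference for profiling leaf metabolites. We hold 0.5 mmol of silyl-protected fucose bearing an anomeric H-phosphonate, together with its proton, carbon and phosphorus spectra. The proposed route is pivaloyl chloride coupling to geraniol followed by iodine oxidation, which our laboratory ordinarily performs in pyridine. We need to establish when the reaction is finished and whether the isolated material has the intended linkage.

**Main decision.** Both reactions will be run in 2,6-lutidine. A silylated deoxy sugar readily loses an activated anomeric phosphorus group, and pyridine can capture the sugar as an N-glycosyl pyridinium salt. Disappearance of starting material could then be mistaken for successful coupling. The methyl groups of lutidine impede this attack. Because displacement could also occur during oxidation, no pyridine-based iodine stock will be used.

**Preparation and monitoring.** We will co-evaporate a 0.1 mmol portion with toluene and leave it under vacuum overnight. It will be stirred for ten minutes with geraniol (0.5 mmol) in dry lutidine (1 mL) before pivaloyl chloride (0.25 mmol) is added dropwise at room temperature. These proportions are intended to limit the pivaloylated by-products that can accompany allylic alcohols.

Aliquots will be examined by ³¹P NMR over an expected period of about 22 hours. Incomplete conversion in the first hour will not count as failure. At completion, we will cool to 0 °C, add iodine (0.15 mmol) in 50:1 lutidine/water (1 mL) and stir for one hour.

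**Isolation.** The mixture will be quenched with thiosulfate in triethylammonium bicarbonate buffer and extracted with chloroform. Silica chromatography will use 0–10% methanol in chloroform with 1% triethylamine, and a final buffer wash will provide the triethylammonium salt.

**Assignment.** Acceptance requires a phosphorus signal close to −2 ppm in CDCl₃ and splitting of the anomeric proton by phosphorus, expected at about 6–7.5 Hz. Peaks around −5 and −9 ppm will be assigned to pivaloyl phosphonate and pivaloyl phosphate if carbonyl signals near 220 and 175 ppm, respectively, support this. Remaining traces will be removed by gel filtration after deprotection.

**Expectations.** Simple primary alcohols give about 40%, and we will budget for about a third with geraniol. These estimates are unverified for fucose, so the first portion's isolated yield will determine how we use the remainder.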